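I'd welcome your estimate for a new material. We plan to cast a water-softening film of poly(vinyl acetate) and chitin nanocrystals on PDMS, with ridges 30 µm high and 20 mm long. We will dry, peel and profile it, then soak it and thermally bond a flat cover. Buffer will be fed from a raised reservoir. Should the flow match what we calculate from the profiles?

Your calculation takes something recorded partway through fabrication and assumes that it lasts to the end. Each remaining step is another chance to fail, invisible to that record, so forecasts made this way run high. Microbiologists meet this when nearly all their spores retain a plasmid marker, but many lack the fluorescent tag that the plasmid encodes. Nobody knows which later step lets them down.

For you, the groove shows that molding worked, while flow also requires it to survive wetting and heat. I suspect you will get less than you calculate, and might wrongly blame a blockage. Flow in a shallow channel falls roughly with the cube of its height.

My reason is the related cellulose nanocrystal composite. It reproduces a mold well, but only about 25–50% of the depth remains after soaking and bonding. Heat-pressing the dried film before demolding preserves its shape. I can't promise either result with chitin.

Split your first batch, and press half on the mold at 90 °C for one hour, with their covers pressed on flat slabs. Seal both halves, measure flow, and cut cross-sections. If chitin behaves similarly, the pressed channels should be taller. Base your prediction on those sealed heights, and treat it as rough for any deformed channel.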